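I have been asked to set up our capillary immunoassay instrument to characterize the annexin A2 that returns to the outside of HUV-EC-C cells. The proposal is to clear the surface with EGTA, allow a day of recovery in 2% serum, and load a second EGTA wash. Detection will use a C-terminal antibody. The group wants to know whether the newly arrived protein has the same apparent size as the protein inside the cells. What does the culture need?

Whatever instrument I use, the protein gets cut before I collect it. Two protease activities give nearly equal fragments around 33 kDa, so adding only chymostatin or only a plasmin inhibitor would leave me a misleading short peak. Together they keep almost all the surface protein at 36 kDa. They also increase release and one fragment in the medium, but I am comparing surface and lysate sizes. I will give the stripped cells 24 hours in 2% serum with 30 µM chymostatin and 0.66 µM α2-antiplasmin, then run the eluate against fresh lysate.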